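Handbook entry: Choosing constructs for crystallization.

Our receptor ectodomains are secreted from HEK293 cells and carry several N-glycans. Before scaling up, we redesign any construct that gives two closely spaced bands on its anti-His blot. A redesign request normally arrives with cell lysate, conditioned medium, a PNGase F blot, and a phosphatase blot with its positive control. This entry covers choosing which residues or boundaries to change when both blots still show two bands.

Do not order new constructs until you have tested phosphatase on deglycosylated material. A pair can withstand either enzyme alone and still merge under both, so the existing blots could send you trimming a cleavage site that does not exist. Glycans may conceal a small shift, or glycans or folding may block access to the phosphate. The positive control excludes neither possibility.

1. Divide the lysate into mock, phosphatase, PNGase F, and double-digest tubes. Repeat with the medium, since secreted forms may differ.
2. Denature every tube identically, then add nonionic detergent so that SDS does not inhibit the enzymes. Include protease inhibitors to limit degradation, and omit phosphatase inhibitors.
3. Incubate with PNGase F where assigned, then with phosphatase and its cofactors. Match buffers and times so that only the enzymes differ.
4. Load neighboring lanes on a gel that resolves the smaller, deglycosylated forms, because poor resolution can look like merging.
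5. Compare the gap after PNGase F alone with the gap after both enzymes. This comparison decides the redesign. Judge each pair separately, since causes can differ within one protein.
6. Check that a merged band holds roughly the summed signal, because losing one form mimics collapse. Inhibited or inactivated phosphatase should leave two bands.
7. Choose the changes. If PNGase F suffices to merge the pair, consider the N-glycan sites. If merging requires phosphatase, map the probable phosphosites by mass spectrometry and test mutants. If a complete double digest leaves the pair, examine cleavage, O-glycosylation, and alternative initiation, remembering that resistant phosphate remains possible.

Evidence for this false negative is limited and its frequency is unknown, so let these lanes decide for each construct. They cannot detect phosphate that causes no shift.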